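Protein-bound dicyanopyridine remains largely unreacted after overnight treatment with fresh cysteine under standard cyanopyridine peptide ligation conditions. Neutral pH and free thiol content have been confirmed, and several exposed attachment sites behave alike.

The likeliest problem is too little cysteine and too little salt. Peptide cyclisations benefit from an intramolecular reaction, whereas here the rate depends on the free cysteine concentration, and a few millimolar can be too slow despite being a large excess over protein. Salt speeds this condensation, but even with salt, cysteine below about 100 mM tends to convert only one nitrile. Similar behaviour at several exposed sites argues against burial.

Try 0.5 M fresh cysteine with 300 mM NaCl in 50 mM Tris-HCl, pH 7.5, for 30 minutes at room temperature. Readjust the pH after dissolving the cysteine, especially with the hydrochloride, and use degassed buffer in a nearly full tube. Around 10 mM TCEP limits cystine precipitation, but omit it if you have disulfides to preserve, and check that they survive the cysteine.

Run small portions at 50, 250 and 500 mM cysteine and compare intact masses. The size of the salt effect may vary between proteins, so include one without NaCl. Each cysteine condensation adds about 104 Da, so the complete product gains 208 Da.

- If conversion remains incomplete with both salt and 0.5 M cysteine, extend the incubation or warm to 30 to 37 °C, if the protein tolerates it.
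- If product appears initially but disappears during handling, keep the workup neutral and analyse promptly, since thiazolines can hydrolyse in acid.
- If nothing reacts, recheck the starting mass for nitrile hydration (18 Da per group), which would mean relabelling with fresh reagent.

Desalt thoroughly before adding any metal. If the protein cannot tolerate concentrated cysteine and your aim is lanthanide binding, switch to a preformed chelating tag.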